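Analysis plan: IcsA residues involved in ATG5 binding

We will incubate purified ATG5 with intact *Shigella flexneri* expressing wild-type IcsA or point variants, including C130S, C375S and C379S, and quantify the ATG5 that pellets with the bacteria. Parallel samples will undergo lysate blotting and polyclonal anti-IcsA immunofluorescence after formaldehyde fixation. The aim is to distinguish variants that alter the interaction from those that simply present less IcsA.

The usual first step would be to divide bound ATG5 by surface fluorescence and exclude unstained strains. We will not do so, because C375S and C379S reach the *S. flexneri* surface while being invisible there to at least one polyclonal that blots them normally. The denominator could be near zero for an exported protein.

Unstained variants will instead be classified before binding is analysed. Variant and isogenic wild-type suspensions (10^9 cells/mL, PBS, 37°C) will receive 20 µg/mL proteinase K or none, followed by an equal volume of SDS sample buffer and immediate heating (100°C, 15 minutes). A blot will be valid only if wild-type passenger is degraded and a protease-sensitive periplasmic control is preserved in both strains. Filtered supernatants will be precipitated and blotted for released passenger.

Variants will be excluded for failed export only when digestion requires permeabilization and nothing is released. Those showing wild-type digestion and release will stay in the binding analysis, with ATG5 reported per cell beside the amount of protease-accessible IcsA.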